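Smoothing a brain scan within anatomical boundaries is meant to reduce noise without mixing tissues. At the same nominal width, though, it averages fewer points than ordinary smoothing, and can score better simply by doing less. Identical settings do not make a comparison fair when an incidental difference also moves the score.

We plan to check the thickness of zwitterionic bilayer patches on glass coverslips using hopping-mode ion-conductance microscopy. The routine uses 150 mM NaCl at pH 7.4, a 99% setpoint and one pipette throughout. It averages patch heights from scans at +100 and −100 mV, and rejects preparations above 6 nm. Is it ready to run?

This routine also holds settings fixed across unlike cases, so anything else that affects the reading will be booked as the intended quantity. The common setpoint resembles the common smoothing width. It conceals unequal pipette-to-surface gaps, just as that width conceals unequal blurring.

The gap depends on charge, and near-neutral lipid will probably read too tall against negative glass, causing good preparations to be rejected. This happens on mica with continuous feedback, but needs checking for hopping mode on glass.

Averaging opposite biases is no safeguard, because the gap peaks around zero charge and narrows with either sign. Before adopting the routine:

1. Scan one area at both biases, waiting 2–5 minutes after switching.
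2. Level, align and subtract the images. Read the difference as a nearly linear measure of charge contrast.
3. Measure thickness by atomic force microscopy at about 100 pN, or from a step between two identically charged bilayers.
4. Compare that with the averaged height, and base acceptance on the thickness from step 3.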